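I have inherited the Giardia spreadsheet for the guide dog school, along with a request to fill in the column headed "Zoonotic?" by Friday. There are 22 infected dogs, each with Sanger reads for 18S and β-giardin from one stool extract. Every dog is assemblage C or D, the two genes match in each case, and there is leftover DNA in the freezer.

Typing "no" down that column would clear dogs that may also carry B. These two PCRs often pass over B in a mixture, so they can match, with spotless peaks, while missing the same thing. I will thaw all 22 extracts and add glutamate dehydrogenase, checking on known mixtures that my panel can expose both A and B. One dependable A or B read earns a "yes". A dog gets "none detected" only after those assays work on its sample. If they fail, or Friday comes first, I write "undetermined".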